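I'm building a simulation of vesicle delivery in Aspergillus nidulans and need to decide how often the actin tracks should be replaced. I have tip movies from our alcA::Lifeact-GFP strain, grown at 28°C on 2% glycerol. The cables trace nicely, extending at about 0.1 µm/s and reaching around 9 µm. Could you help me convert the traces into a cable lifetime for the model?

Cables labeled with Lifeact behave differently depending on how much Lifeact the cell makes, because the probe stabilizes actin. Even on glycerol, alcA produces enough to slow elongation roughly sixfold and triple cable length. Your values fit that pattern, so your simulated tracks would be too long and too persistent. You need new movies before fitting anything.

1. Grow and image the strain in minimal medium with 2% threonine and 0.01% glucose, after overnight incubation at 28°C. Inducer combined with a little repressor gives weaker expression than glycerol and largely restores turnover.
2. Test neighboring glucose levels and use the faintest traceable condition, holding inoculum, volume and growth time fixed.
3. Acquire frames 100–200 ms apart for 30–60 s. Look for cables of 2–5 µm that grow and shrink at about 0.4–0.6 µm/s.
4. Estimate lifetime as peak length divided by elongation rate, plus peak length divided by shrinkage rate, adding any pauses.

The medium has had little validation and may leave some bias. If you can, rerun the model with values from a separate GFP-tropomyosin strain, for which 2% glycerol is appropriate.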